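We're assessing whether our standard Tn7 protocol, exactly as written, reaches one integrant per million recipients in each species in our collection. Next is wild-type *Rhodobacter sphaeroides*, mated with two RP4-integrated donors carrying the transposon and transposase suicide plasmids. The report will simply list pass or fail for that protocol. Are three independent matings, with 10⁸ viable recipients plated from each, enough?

A borrowed method can fall far short in another host, and this one can give no colonies in *R. sphaeroides*. People who need strains therefore add a conjugal helper, whose benefit is unexplained, or pre-express the transposase. But a poor yield only misleads or costs you if you need the clones, or blame the cargo or organism. You are scoring the unmodified protocol itself, so a poor yield is a correct answer.

Go ahead with the three strains as written. At your threshold, each mating should give about 100 colonies, which is easily distinguished from a handful or none. Divide resistant colonies by viable recipients for each replicate, and report any blank as below detection, with the number of cells plated.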